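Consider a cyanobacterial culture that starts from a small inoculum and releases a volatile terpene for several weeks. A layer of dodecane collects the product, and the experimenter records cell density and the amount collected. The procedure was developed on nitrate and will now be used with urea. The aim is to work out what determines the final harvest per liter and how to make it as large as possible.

Harvest is roughly biomass concentration times per-cell productivity, summed over the trapping period. Immediate trapping therefore looks best, but only if the solvent leaves the cells unaffected. Dodecane tolerated on nitrate can inhibit sparse urea cultures. The net gain from waiting then equals later production preserved minus early product missed. The second term is probably small because early biomass is small, so give sensitive cultures about 72 solvent-free hours. Since this rests on one strain, compare growth under immediate, postponed and omitted overlays whenever the medium changes, and let harvest per liter decide the timing.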